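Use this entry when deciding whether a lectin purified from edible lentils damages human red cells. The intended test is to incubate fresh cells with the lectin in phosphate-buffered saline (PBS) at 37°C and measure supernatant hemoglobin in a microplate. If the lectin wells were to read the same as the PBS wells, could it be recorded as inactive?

Do not record that yet. PBS alone reportedly lyses human cells in at least one plate assay, and a lectin that reduced this background could conceal its own activity. Run PBS beside equimolar bovine serum albumin (BSA), with time-zero wells. If both stay near time zero, record the lectin as inactive.

If BSA reads lower than PBS, repeat with triplicates of an unrelated inert protein, and use BSA as zero only if they agree. Otherwise report both baselines, and call the lectin hemolytic only if lysis increases with dose or falls specifically with a competing sugar, also added to baseline wells.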